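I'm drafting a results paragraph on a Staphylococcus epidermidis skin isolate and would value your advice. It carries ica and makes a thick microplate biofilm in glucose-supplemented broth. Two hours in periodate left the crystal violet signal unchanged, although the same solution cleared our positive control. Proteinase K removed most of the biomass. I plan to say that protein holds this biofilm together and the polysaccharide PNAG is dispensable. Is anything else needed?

Calling PNAG dispensable requires a direct test. Periodate can spare PNAG-dependent biofilms even when its control works, and needing protein does not exclude needing PNAG. Apply the PNAG-cleaving enzyme dispersin B to washed wells at 20 µg/ml for 30 minutes at 30°C, beside buffer controls. If it also removes biomass beyond replicate variation, report a mixed matrix. Some labs see no periodate resistance, so check your isolate with parallel periodate wells and an anti-PNAG blot. Meanwhile, say that protein contributes and PNAG's role is undetermined.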